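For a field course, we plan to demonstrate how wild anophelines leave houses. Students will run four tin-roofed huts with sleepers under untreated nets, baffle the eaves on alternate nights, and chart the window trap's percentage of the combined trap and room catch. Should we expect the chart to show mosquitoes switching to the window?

Your manipulation can affect the whole as well as the part, and a part looks bigger whenever the whole contracts. Protein binding assays have this trouble: a weak binder can leave less of the capturing protein on the beads, so dividing by that protein flatters it.

Here the room catch is what may contract, possibly because baffles also obstruct arrivals. Students could see a taller bar and infer a change of route that never occurred.

The share can climb by about twenty points with no more mosquitoes trapped, though laboratories disagree and yours may not move. Have the class check by charting trap, room and total counts per hut-night first, with confidence intervals. They may propose switching if trap counts rise and totals hold up. If only room counts drop, they should attribute the higher share to fewer mosquitoes found indoors.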